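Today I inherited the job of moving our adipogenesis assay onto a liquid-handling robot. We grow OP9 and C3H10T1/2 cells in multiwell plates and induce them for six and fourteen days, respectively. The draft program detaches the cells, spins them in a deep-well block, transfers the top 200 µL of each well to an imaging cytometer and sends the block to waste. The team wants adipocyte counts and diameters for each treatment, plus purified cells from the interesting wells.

The pipetting height assumes that adipocytes rise, and cultured ones may not. I expect the OP9 pellets to contain every stage, about 7–40 µm, with plenty above 35 µm, so the robot would throw away what we want to count. C3H10T1/2 adipocytes can float, so sampling only the bottom is unsafe too. Why cultures differ is unknown, and the pelleting evidence is qualitative, so I need a pilot for each line.

I will have the robot save a mixed, unspun aliquot, then spin gently and keep everything. I will image the surface, supernatant and resuspended pellet for nucleated, lipid-rich cells, comparing counts and diameters with the aliquot, particularly above 30 µm. Missing large cells together with free oil would suggest rupture. Small cells can take up lipid stain too, so I will score maturity by size and droplet appearance.

For purification, I will collect and wash any floating layer. Where adipocytes sink, I will use gentle size separation, such as a calibrated micropillar array, because an ordinary sorter can lose half or more of the large OP9 cells.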